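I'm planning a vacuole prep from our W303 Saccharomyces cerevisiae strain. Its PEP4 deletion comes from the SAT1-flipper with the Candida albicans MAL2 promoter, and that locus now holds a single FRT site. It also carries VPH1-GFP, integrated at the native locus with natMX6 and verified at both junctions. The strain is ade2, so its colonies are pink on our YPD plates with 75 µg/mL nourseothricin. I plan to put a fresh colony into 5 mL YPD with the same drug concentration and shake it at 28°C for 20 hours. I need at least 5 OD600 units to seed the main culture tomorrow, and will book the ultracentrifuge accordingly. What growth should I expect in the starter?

You need 5 OD600 units from 5 mL, so the starter only has to reach an OD600 of 1. Let's see whether anything in this strain or medium would keep it below that.

The drug comes first. A single FRT site at PEP4 means the flipper has been excised, taking SAT1 and the MAL2 promoter with it, so that locus provides no resistance. However, natMX6 at VPH1 encodes its own nourseothricin acetyltransferase, driven by a constitutive promoter that works in glucose. You have verified that integration, and the strain already forms colonies on the drug.

Could moving from agar to broth change things? Dispersed cells lose any shelter that a crowded colony provides, but each colony began as an exposed cell on the same medium at the same 75 µg/mL. I see no reason for resistance to fail in the tube.

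The pink colour tells us that the ade2 cells eventually run short of adenine and accumulate pigment. YPD ordinarily supplies enough to carry them well past an OD600 of 1, so this may trim the final density without threatening your target. Losing Pep4 matters mainly during starvation and sporulation, and tagged Vph1 is generally well tolerated, so neither should greatly slow an overnight culture in rich medium.

Now we can estimate the timing. A fresh, medium-sized colony might give a starting OD600 of 0.02 to 0.1. Allow two hours of lag and a conservative two hours per doubling at 28°C, and there is time for nine doublings. Even the smaller inoculum needs fewer than six to reach your threshold, so dwindling nutrients will probably set the yield.

I expect a dense, possibly pinkish starter at an OD600 of roughly 4 to 8, giving about 20 to 40 units. That range is an estimate, but I am very confident you will have more than 5 units. Book the ultracentrifuge, and read a twentyfold dilution tomorrow to set the inoculum for the main culture.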